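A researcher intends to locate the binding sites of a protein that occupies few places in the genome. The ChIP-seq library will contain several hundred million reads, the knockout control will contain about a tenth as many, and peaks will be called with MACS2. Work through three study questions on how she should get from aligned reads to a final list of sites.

Is one default run enough? It may not be. For NLRC5 in mouse T cells, MACS2 2.0.10 finds about half as many peaks at such depth as in subsets. Other factors and versions need checking.

How should she check? She should call five random 30-million-read subsets and the complete library with matching settings and control, then compare coordinates.

Which list should she keep? She should choose the subset peaks if a biological replicate or ChIP-qPCR against the knockout confirms recurring sites absent from the complete call. Otherwise, she should keep all her reads.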